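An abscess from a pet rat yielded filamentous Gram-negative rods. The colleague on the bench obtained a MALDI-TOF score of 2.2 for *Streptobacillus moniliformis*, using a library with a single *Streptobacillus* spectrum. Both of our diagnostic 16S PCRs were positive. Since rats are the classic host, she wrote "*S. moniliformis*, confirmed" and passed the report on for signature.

Amend this to "*Streptobacillus* sp.", noting *S. moniliformis* as presumptive. Rats also carry related lineages. Although distant ones score poorly, a sister with only about 90% genome identity can reach 2.0 and pass both PCRs, because it shares peaks and primer sites and lacks its own entry. If the species matters, sequence nearly complete 16S, then require placement inside the *S. moniliformis* cluster in a *groEL*, *recA* and *gyrB* tree with type strains. The error's frequency is unknown and laboratories' findings differ, so check some stored isolates too.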